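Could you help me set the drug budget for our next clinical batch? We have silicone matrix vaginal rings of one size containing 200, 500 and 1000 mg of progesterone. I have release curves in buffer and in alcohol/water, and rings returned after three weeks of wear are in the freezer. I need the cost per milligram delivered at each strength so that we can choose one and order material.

Establish delivered mass first. Progesterone can apparently saturate the scant vaginal fluid despite continuous absorption, so beyond some loading you may buy drug that stays in the ring, whatever alcohol/water tests show. Overlapping buffer curves warn of this ceiling, but vessels saturate too, so assay the returned rings. Loading minus residual gives delivered mass for your costing. For each strength separately, fit the alcohol/water curve and divide its rate constants by (1 + γ), choosing γ to match that mass. If delivery plateaus, favor the lowest loading that sustains it throughout wear.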